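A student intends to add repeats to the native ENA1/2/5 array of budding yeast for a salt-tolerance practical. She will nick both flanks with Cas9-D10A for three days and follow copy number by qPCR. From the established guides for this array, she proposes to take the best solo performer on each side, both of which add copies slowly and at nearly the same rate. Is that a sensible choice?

Solo rates do not fix a pair's rate, so knowledge of the pair itself is what counts.

**1. When can combining the top guides disappoint?**
At native CUP1, two strong guides can be less than additive, and a weaker partner can give faster expansion.

**2. Does that apply to her?**
No. Her array is ENA1/2/5, where the two best guides, although weak and nearly equal, are known to make the best pair.

**3. What should she do?**
She should use those two, with their sequences and positions unchanged, and report copies gained divided by generations.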